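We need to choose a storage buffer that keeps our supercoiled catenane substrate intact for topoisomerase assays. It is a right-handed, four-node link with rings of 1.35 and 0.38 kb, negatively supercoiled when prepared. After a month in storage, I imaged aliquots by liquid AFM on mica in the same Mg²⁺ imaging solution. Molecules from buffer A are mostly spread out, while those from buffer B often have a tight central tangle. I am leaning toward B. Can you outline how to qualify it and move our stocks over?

Hold off on moving the stocks, because B may be the damaged sample. On Mg²⁺-treated mica, small supercoiled rings shift much of their writhe into twist and lose most plectonemic crossings. Meanwhile, a right-handed link encourages a positive loop in the large ring. Nicking lets that loop form and gather the crossings, while negative supercoiling works against it. Intact substrate can therefore look more open.

1. Image supercoiled and nicked unlinked plasmids in your imaging solution to confirm that few plectonemes survive.
2. Deliberately nick half of a fresh catenane preparation, and image both halves as standards.
3. Score standards and stored aliquots by their crossing regions and emerging branches. Tally open, taut, bow-tie, clustered and unclassified forms, including molecules you cannot trace.
4. Run all four catenane samples on an agarose gel to measure the supercoiled fraction independently.

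Choose the buffer that preserves the most supercoiled material, which I suspect is A. The gel matters because this shape reversal is known for only one geometry, although yours is similar.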